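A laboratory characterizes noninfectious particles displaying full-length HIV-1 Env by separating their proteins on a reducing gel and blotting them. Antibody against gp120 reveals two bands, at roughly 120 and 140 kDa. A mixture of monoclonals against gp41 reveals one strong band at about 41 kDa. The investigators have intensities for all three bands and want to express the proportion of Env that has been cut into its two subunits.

A band appears only when protein is present and the antibody recognizes that particular form. Recognition of free gp41 therefore establishes nothing about recognition of gp160, even for a mixture of antibodies. Mass cannot exclude gp160 either, since precursor bearing immature glycans can migrate near 140 kDa. The upper band must be treated as probable precursor.

That assignment makes three predictions. First, precursor contains the gp41 membrane-proximal external region, so 2F5 at 2 µg/ml should stain the upper band, perhaps faintly, and spare the lower. This requires a strain with the epitope, a detectable gp160 control at comparable loading, and blank Env-free particles. Second, its backbone is longer, so complete PNGase F digestion after denaturation and reduction should leave anti-gp120 products near both 90 and 60 kDa. Third, its mannose-rich glycans should favor the lectin GNA, although that is only supporting evidence.

Each cleavage converts one upper-band molecule into one lower-band molecule. Hence the cleaved fraction is approximately lower/(lower + upper), from unsaturated, background-subtracted anti-gp120 signals. Calling both bands gp120 inflates this by the whole upper share. The detection failure is thinly documented, so test these predictions for each strain.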